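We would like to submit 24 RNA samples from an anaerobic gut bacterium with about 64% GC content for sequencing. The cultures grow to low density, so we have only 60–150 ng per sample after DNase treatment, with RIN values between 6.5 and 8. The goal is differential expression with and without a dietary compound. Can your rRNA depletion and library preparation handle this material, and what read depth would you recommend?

Yes, this material should work with a low-input, stranded bacterial protocol. Your RIN values are adequate, and 64% GC is manageable.

I would use NEBNext bacterial rRNA depletion with Ultra II Directional library preparation, starting from 50 ng per sample and processing all 24 together. Probe coverage varies among gut anaerobes, so pilot two spare extracts and add custom probes if rRNA exceeds about 20% of reads.

Aim for 10 to 15 million read pairs per sample at 2 × 75 or 2 × 100 bp, increasing depth if needed to get 5 million mapping to mRNA.

Quantify by Qubit, check for residual DNA by qPCR without reverse transcription, and ship on dry ice in about 12 µL of nuclease-free water. Please include the genome so probe compatibility can be checked.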